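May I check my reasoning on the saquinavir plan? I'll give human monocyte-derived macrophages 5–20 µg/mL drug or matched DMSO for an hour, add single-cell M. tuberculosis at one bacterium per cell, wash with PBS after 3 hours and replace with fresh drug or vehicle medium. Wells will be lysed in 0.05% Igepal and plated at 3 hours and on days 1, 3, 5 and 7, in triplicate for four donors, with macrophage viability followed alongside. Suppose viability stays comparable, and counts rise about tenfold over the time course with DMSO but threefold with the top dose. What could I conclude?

I picture a bacillus arriving at a macrophage that has already spent an hour in saquinavir. That cell might engulf it less readily, so I first wonder whether the treated wells simply start with fewer bacteria. But the 3-hour plating measures that load, and each fold rise is calculated from its own start. Halving uptake would halve both counts and leave the ratio unchanged. To turn tenfold growth into threefold, uptake would have to change enough to alter growth per bacterium substantially. That seems unlikely at one bacterium per cell, and a large difference would show in the first counts.

After the wash, the bacillus sits in a phagosome with fresh drug around its host. If that host died or detached, the bacillus could be lost with the medium and look as though it had been controlled. This would need to remove roughly two thirds of the expected bacteria, which is hard to reconcile with comparable viability.

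Finally, the bacillus meets dilute Igepal, which it tolerates well, and is diluted onto agar. Could saquinavir follow it and suppress its colony? Removing the medium, diluting the lysate and diffusion into the agar should leave very little drug. The same carryover would also affect the 3-hour sample, so I expect the colonies to reflect the bacteria alive at lysis.

I would conclude that 20 µg/mL saquinavir restricts net M. tuberculosis growth in these macrophage cultures, giving about 70% less expansion than vehicle, or roughly 0.5 log, without evident host toxicity. That is about 1.6 net doublings instead of 3.3. The population still grows, and the counts do not distinguish slower division from increased killing, or an action on the macrophage from one on the bacterium. A matching broth culture would help if you later want to call the effect host-directed, but your growth-restriction conclusion stands as it is.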